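Omitting one protein from a reaction is meant to reveal its chemical role. Yet a shortened form of the ligase HUWE1 can build ubiquitin chains when given a carrier protein unable to carry ubiquitin, while making none without it. The mechanism is unknown. Omission removes everything about an ingredient, so it cannot show which property mattered.

Consider a feeding experiment.

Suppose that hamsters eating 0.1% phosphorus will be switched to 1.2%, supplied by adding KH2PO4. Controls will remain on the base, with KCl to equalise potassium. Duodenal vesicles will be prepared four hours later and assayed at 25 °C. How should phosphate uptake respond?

Like the carrier protein, the salt has more than one property. It supplies phosphate and acid, and the controls lack both. Uptake may rise, as it can in rats on acidic diets, and phosphate would get the credit. That rise has not been reproduced with pH-matched food. Acidity's role is unproven and laboratories differ, so the direction in hamsters needs testing.

There is no inactive phosphate to feed, so match the acidity instead. Add a diet starting from 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram. Adjust it and the base to pH 7.2 in identical slurries, and balance cations across all three diets. A rise with both supplements supports phosphate, while a rise with KH2PO4 alone implicates the formulation.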